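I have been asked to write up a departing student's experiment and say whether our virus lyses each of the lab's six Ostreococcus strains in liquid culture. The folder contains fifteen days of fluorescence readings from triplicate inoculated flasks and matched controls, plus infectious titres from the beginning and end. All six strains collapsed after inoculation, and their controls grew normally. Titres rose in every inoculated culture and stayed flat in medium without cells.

Do I need anything else before writing? Flask screens become misleading when a strain stays green and someone concludes that the virus cannot lyse it. The same strain may clear in soft agarose, which is why mapping the limits of a host range takes both formats. But I have no surviving strain to explain. All six collapsed, so there is no negative that could be hiding a positive, and nothing on a plate could undo the lysis already seen in these flasks.

I can go ahead with the usual analysis. I will divide inoculated by control fluorescence at each time point and plot every replicate in full, noting when the decline starts and whether anything grows back. Beside each curve I will give ln(final titre / initial titre), with the cell-free value for comparison, to document that the virus multiplied.

My report will say that the virus lysed all six tested strains in liquid and propagated on them, and it will list the dose and growth conditions. No further bench work is needed.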